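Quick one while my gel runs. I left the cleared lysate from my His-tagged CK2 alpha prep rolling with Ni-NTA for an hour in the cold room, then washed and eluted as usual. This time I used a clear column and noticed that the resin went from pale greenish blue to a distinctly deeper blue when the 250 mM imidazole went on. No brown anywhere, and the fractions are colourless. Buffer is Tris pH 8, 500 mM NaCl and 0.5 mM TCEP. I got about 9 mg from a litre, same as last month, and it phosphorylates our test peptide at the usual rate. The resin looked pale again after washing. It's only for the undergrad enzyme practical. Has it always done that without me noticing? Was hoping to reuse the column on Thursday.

Yes, it has almost certainly always done that, and the column is fine for Thursday. Imidazole coordinates the nickel in place of water, which deepens the blue, and the colour fades as it washes out. Reduced nickel would look brown and stripped resin white. With your usual yield and activity, there's no need to recharge it.

To put it away:

1. Wash with about 5 column volumes of buffer containing 500 mM imidazole to clear any remaining protein.
2. Rinse with 5 to 10 volumes of water.
3. Run in 20% ethanol, leave some above the bed, and store it capped at 4 °C.
4. On Thursday, rinse with 5 volumes of water and equilibrate with 5 to 10 volumes of binding buffer.

Label it for CK2 alpha and it should last several more preps.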